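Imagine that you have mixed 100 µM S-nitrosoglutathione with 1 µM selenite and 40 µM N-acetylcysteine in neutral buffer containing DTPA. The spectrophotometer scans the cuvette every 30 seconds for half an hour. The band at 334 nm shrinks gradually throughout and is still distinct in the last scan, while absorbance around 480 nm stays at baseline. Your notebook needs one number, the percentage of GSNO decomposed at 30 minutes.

The flat baseline at 480 nm is what an experienced eye goes to first, together with a 334 nm band that never turns back upward. Why look there? When thiol meets more selenite, around 10 µM and up, secondary products can absorb right across this region. With enough cysteine, the GSNO disappears in about five minutes, and those products then build a plateau that passes for unreacted material. Subtracting A500 doesn't cure it, and you would have to work from the dip in the curve.

Your scans show that this has not happened. Nothing broad has grown in, and the remaining absorbance still has the shape of the original band. Incomplete reaction also makes chemical sense, since N-acetylcysteine is a slow partner and you supplied little of it.

Go ahead, then, with the first and last scans. Take A334 − A500 for each, divide the decrease by the initial value, and multiply by 100. Write that down as the percentage decomposed at 30 minutes under these conditions.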